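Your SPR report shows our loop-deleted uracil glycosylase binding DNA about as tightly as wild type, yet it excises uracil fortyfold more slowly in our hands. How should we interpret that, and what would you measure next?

The likeliest interpretation is that something you deleted matters for a step after initial binding, such as flipping uracil or closing the active site. SPR can be dominated by nonspecific DNA contacts, so similar affinity does not establish normal uracil recognition. A largely inactive prep or slower product release could also explain your result.

I would measure single-turnover excision first. Try 20 nM labelled uracil DNA with 0.2, 1 and 5 µM enzyme, quench with NaOH, heat to cleave the abasic sites, and run a denaturing gel. Wild type may need quench flow.

- If the mutant remains slow at saturation, flipping or chemistry is impaired. Stopped flow with 2-aminopurine beside the uracil helps separate them.
- If more enzyme restores the rate, suspect weak productive binding or a low active fraction. Titration with Ugi can count folded sites in a family 1 enzyme, provided the deletion preserves Ugi binding.
- If single turnover is normal throughout, look at product release with a burst experiment and binding to abasic DNA.

Before crediting the whole loop, map your endpoints onto a DNA-bound structure, since losing one substrate contact at its edge can slow catalysis yet spare binding. If you removed such a residue, restore it alone, and separately change it to alanine in wild type. An active add-back and a slow point mutant would implicate that residue.

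Also check which DNA was on the chip, because active enzyme would convert ordinary uracil to an abasic site during the run. Comparing a noncleavable uracil analogue with matched undamaged DNA, in your assay buffer, would test recognition directly.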